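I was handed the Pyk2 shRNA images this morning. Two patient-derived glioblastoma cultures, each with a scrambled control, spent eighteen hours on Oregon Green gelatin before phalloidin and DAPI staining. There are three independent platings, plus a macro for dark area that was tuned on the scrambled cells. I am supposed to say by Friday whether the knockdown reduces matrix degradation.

A coating that survived the controls may have been ripped by knockdown cells. The macro would call those holes digestion, which could hide or reverse a decrease. Before running it, I will view raw gelatin beside phalloidin in every group, with filenames coded, and outline sharp gaps adjoining bright folds. Both gaps and folds stay out of the background estimate and mask. Then I will apply one threshold, divide by nuclei in the retained regions, and report torn area and excluded cells separately. These visual criteria are unvalidated, so I will check whether such gaps persist when GM6001 blocks metalloproteases.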